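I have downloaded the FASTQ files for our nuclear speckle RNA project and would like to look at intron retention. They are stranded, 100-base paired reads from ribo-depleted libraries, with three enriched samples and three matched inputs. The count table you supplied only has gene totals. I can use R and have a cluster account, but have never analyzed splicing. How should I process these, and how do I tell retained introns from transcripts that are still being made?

I'd use STAR followed by IRFinder. Short reads cannot prove that a transcript is finished, but they can identify good candidates.

1. Trim adapters with fastp and align to the genome with STAR in two-pass mode, using matching GENCODE annotation and sjdbOverhang 99. Request about eight cores and 40 GB for human or mouse. Confirm strand orientation with RSeQC.

2. Build the IRFinder reference and process the unsorted BAMs. Start with introns having at least 20 supporting junction reads, spliced plus unspliced, per sample, and review coverage warnings.

3. Compare intronic and spliced counts using IRFinder's DESeq2 workflow, preserving your sample pairing. An FDR below 0.05 and a retention increase above 0.1 are reasonable cutoffs.

4. Inspect hits in IGV. Retention gives even coverage across one intron, reads crossing both boundaries, and well-spliced neighbors. Ongoing transcription tends to raise many introns, with coverage declining toward their 3′ ends. Score each intron against others in its gene, and exclude overlapping genes and snoRNAs.

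If your inputs are whole-cell RNA, some enrichment will simply reflect nuclear location, so speckle specificity needs a nuclear reference or FISH. Validate key hits by RT-qPCR on poly(A)-selected RNA, with a no-RT control. Persistence after an hour of transcription inhibition further supports retention over slow splicing.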